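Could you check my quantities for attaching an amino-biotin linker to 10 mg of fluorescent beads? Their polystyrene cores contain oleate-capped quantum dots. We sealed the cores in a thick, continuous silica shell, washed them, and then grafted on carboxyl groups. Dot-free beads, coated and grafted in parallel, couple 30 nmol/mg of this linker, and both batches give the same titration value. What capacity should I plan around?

Titration values like yours arise from protons exchanging with all the acid groups they can reach, whereas a coupling value counts the smaller set that an amine can react with. Borrowing a coupling value from matched beads works when both batches present the same surface.

That condition can fail when oleate-capped dots are loaded into carboxylated polymer beads, because the dots collect among the surface carboxyls and apparently block them. Your dots were sealed under silica before any carboxyls were added. Neither they nor their ligands can reach the grafted layer, so your dot-free batch is a suitable reference, and the matching titrations are consistent with equal grafting.

Plan around 30 nmol/mg. For 10 mg of beads, that gives 300 nmol of couplable sites. Activate with excess EDC/sulfo-NHS in MES at pH 5 for an hour, move the beads into phosphate at pH 8, and add your customary excess of linker over those 300 nmol. React overnight, wash, and finish with your routine streptavidin binding check.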